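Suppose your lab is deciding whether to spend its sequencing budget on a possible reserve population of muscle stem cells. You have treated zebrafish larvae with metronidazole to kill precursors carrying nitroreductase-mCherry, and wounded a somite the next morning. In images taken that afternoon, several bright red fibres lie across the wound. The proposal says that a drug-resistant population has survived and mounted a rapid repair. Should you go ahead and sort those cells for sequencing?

Killing a cell does not instantly destroy its fluorescent protein. That mCherry is released, phagocytes collect some, and injured fibres apparently take some in as well. So those red fibres may be old, damaged fibres that never fused with any labelled precursor. Your reserve population might not exist.

You might point to clean controls. But this labelling takes ablation and injury together, so clean controls are just what we would expect.

For now, write "probably injured fibres that took up mCherry, although earlier labelling cannot be excluded." We say probably because uptake is inferred from timing and conditions, and nobody should treat it as directly shown.

Before spending anything, repeat with vehicle and unwounded controls, imaging the same somites before injury, hours afterwards and daily for three days. Strike out and report fibres that start red, and those that redden early and fade. Keep those gaining lasting colour around days one to two, on the vehicle schedule. Then look for intact mononucleate survivors, ignoring hurrying, debris-filled phagocytes, and confirm with a second reporter. Those findings could justify sequencing, but this afternoon's picture cannot.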